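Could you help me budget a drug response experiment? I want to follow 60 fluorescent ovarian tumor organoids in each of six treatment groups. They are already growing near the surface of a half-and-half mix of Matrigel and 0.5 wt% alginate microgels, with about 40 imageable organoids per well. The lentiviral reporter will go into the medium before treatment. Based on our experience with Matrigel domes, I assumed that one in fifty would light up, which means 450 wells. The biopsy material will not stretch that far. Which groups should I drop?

The usual approach is to carry over the labeling rate from Matrigel, but that rate does not describe your gel. Adding dilute alginate microgels at 1:1 largely removes Matrigel's barrier to lentivirus, despite the small pores quoted for bulk alginate. You are probably underestimating yield by well over tenfold, so keep all six groups for now.

Wells per group equal the labeled organoids required divided by the product of imageable organoids per well and positive fraction. Use 0.8–0.9 provisionally. Then 60 / (40 × 0.8) rounds up to two wells per group, or twelve overall, before independent replicates.

That range comes from breast cancer organoids with one reporter, so verify it in yours. Test vector dose and exposure time in a few wells, with vector-free, pure Matrigel and suspension-transduced controls. Score after several days, across depths, and recalculate with your own fraction.

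Also count labeled cells within each organoid. Partial labeling may suffice for tracking, but if total fluorescence will stand for viable mass, transduce in suspension and select before embedding.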